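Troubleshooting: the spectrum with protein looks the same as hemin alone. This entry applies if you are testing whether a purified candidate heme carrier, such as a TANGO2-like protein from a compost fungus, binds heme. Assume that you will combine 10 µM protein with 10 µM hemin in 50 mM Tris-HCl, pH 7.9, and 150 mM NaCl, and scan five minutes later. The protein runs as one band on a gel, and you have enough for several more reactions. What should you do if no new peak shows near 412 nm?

Repeat the reaction for six hours, with and without 5 mM fresh dithiothreitol (DTT), before recording a negative. In plain buffer, the Shewanella oneidensis protein HtpA produces its binding peak only after four hours or more have passed, while DTT makes the peak earlier and stronger. It is an open question whether your protein does likewise, but a five-minute scan would miss it if so.

Use hemin freshly dissolved in DMSO, and keep the tubes dark at 20 °C. Start hemin-only and protein-only controls for each condition together with the mixtures. Record 300–600 nm at the start, at half an hour, and every hour. Correct all spectra for buffer, then subtract both controls of matching age.

- If a peak develops late or only with DTT, follow the clearer reaction to its plateau. Accept the peak if hemin alone and an identically treated nonbinding protein both lack it.
- If nothing develops, confirm that the protein is folded, then try oxygen-free sodium dithionite with its own controls. If that fails too, write "no binding detected" and list the conditions.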